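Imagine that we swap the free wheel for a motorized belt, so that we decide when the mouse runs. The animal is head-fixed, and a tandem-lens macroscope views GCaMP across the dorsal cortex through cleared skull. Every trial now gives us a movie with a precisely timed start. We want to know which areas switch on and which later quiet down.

Your timing is better, but the mouse is still running. Through cleared skull, even calcium-insensitive GFP brightens quickly as running begins and then slowly fades, mimicking activation followed by suppression. Use a glass window if you can, since it largely removes the fast rise, although the slow fade stays. With either preparation, put two or three GFP-only mice on that belt, matching the surgery, expression pattern, optics and speed. Process their movies identically and overlay the onset averages for each area. Call a response calcium, early or late, where it clearly exceeds theirs.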